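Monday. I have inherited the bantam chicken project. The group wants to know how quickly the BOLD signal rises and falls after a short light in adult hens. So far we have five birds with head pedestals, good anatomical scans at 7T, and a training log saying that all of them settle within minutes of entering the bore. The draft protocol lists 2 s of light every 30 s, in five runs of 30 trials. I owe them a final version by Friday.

That comes to 75 minutes, nearly all dark, with nothing for a hen to care about. Pigeons this well habituated drift off, and I should expect the same. I could throw away closed-eye trials, but I might be throwing away the session. I would rather make each light worth staying up for.

I will request permission to take the drinkers away the evening before and replace them straight after scanning. The vet must judge that interval, particularly for laying hens. Each light will bring 1 s of access to water, whatever the bird does. I need a beak-tip dish, inflow and outflow pumps, and a rehearsal to prove that a hen can swallow with her head fixed. I will start from the pigeon volume of 0.2 ml.

Will that blur the images? With the pedestal rigid and the lower beak free, it hardly should. I will compare displacement and temporal signal-to-noise during drinking and rest.

Will it activate other things? Yes, I expect the nucleus basalis from jaw movement, and sensory and limbic areas from reward. I can manage that more easily than sleep. A piezo under the jaw, minus a reference piezo for scanner interference, will show each drink, and gaps will prompt me to look for drowsiness or satiety. I will confine measurement to the entopallium, as primary visual tissue.

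I will acquire single-shot fast spin-echo images every 2 s, with echo time near tissue T2, saturating the eyes and masking them before realignment. Run one defines the region. The others get detrended, converted to percent change from the 2 s before onset, averaged, and fitted with a double-gamma function convolved with the light's boxcar.

My support is practical experience in another species, so the pilot needs an eye camera. I must also call the outcome light plus water, unless I add probes presenting each separately.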